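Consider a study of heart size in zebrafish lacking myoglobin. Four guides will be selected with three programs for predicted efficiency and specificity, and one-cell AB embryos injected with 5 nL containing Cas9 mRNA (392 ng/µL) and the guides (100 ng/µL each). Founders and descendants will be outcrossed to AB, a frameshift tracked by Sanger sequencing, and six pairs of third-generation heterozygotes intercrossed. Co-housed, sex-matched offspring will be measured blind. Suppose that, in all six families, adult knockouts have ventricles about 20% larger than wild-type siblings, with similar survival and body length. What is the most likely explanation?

What separates these knockouts from their wild-type siblings besides myoglobin? They share parents and tanks, are matched for sex, and have similar length and survival, so I can set aside growth differences and selective loss. That leaves whatever is inherited along with the frameshift.

Four guides at this generous dose could have cut other genes in the founders. However, the guides were selected for specificity, and each outcross halves the chance of retaining an unlinked mutation. More importantly, any that remains segregates independently of myoglobin in the intercross and falls into both groups alike. To produce a 20% difference, it would have to favour the knockouts by chance in all six families, which I don't find credible.

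A linked variant wouldn't cancel that way. AB fish aren't isogenic, and a few generations leave a substantial stretch of founder chromosome around the frameshift, potentially shared by all six families. An off-target lesion or existing variant there would become homozygous with it. But it would have to lie on that part of one chromosome out of 25 and enlarge the ventricle substantially without affecting growth or survival. I can't exclude that, but it requires a coincidence for which I have no evidence.

The intended mutation, meanwhile, offers a direct mechanism. Myoglobin is abundant in heart muscle, where it supports oxygen delivery and nitric oxide handling, and the adult zebrafish ventricle readily grows in response to sustained oxygen limitation or increased workload.

I think the most likely explanation is that loss of myoglobin itself enlarges the ventricle, probably through compensatory remodelling. Size alone doesn't tell me whether that reflects more cells, larger cells or dilation, which histology would resolve. An independent allele would address the small remaining possibility of linkage, but the straightforward reading stands.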